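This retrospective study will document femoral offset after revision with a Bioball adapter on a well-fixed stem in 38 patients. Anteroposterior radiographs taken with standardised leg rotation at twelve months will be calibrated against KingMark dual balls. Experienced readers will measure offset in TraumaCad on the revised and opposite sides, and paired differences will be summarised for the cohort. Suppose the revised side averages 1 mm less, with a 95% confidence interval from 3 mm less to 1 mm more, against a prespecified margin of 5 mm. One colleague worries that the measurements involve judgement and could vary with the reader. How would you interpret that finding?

Let's put the reader's judgement on the same scale as the result. An interval of plus or minus 2 mm in 38 patients implies a standard error of about 1 mm, so the paired differences have a standard deviation of about 6 mm. Experienced readers locating the head centre and shaft axis might vary by roughly 1 to 2 mm per hip, or 1.5 to 3 mm per paired difference. Comparing variances, we have roughly 2 to 9 square millimetres from reading against 36 in total. That is a minor share, and the interval already includes it.

Could a reader be biased instead? If someone measures every hip slightly long, that cancels when we subtract the sides. We would need a side-specific error, which is possible because a prosthetic head is easier to outline than a native one. But it would have to flatter the revised side by about 2 mm on average to bring our lower limit to the margin, and by 4 mm to bring the mean there. Fitting circles and shaft axes is unlikely to be that consistently wrong.

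We can size the projection errors the same way. A 3% calibration error is a little over 1 mm on a 45 mm offset, but it largely affects both hips together. Rotating one femoral neck 10 degrees out of plane costs about 0.7 mm, and 20 degrees costs nearly 3 mm. With standardised positioning, a cohort-wide imbalance large enough to matter is unlikely.

So we can take the finding as it stands: mean offset at twelve months matches the opposite side within the prespecified 5 mm margin, and reader variation does not undermine that. This is a conclusion about the average. With a 6 mm spread, roughly four in ten patients could differ by more than 5 mm, so we should also report the observed proportion within the margin.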